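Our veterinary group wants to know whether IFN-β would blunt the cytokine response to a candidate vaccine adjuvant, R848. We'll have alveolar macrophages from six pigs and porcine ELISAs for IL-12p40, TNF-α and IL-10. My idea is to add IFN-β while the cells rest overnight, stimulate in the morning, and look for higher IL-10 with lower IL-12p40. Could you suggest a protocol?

The same dose of IFN-β can move IL-12p40 in opposite directions depending on when it is given. In C57BL/6 mouse marrow-derived macrophages infected with M. tuberculosis H37Rv, it suppresses p40 when added at infection but enhances it with an 8 or 12 h lead, despite increasing IL-10 both times. Whether pig lung cells given R848 behave this way is unsettled, and overnight dosing alone couldn't tell you.

Split each pig's cells between two schedules. Give one 2 ng/ml porcine IFN-β 12 h before R848, and give the other the same dose along with R848. Each needs its own vehicle-plus-R848 control, with identical washes and feeds. Stimulate them all at once, collect at 24 h, and express all three cytokines relative to the matching control for that animal.

Should nothing shift, verify your IFN-β's activity at that concentration. A difference between schedules would show a timing effect, though not its mechanism.

Use a single prediction for any cytokine that moves alike on both schedules. For any that differs beyond the scatter among preparations, predict each schedule separately and test intermediate leads next.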